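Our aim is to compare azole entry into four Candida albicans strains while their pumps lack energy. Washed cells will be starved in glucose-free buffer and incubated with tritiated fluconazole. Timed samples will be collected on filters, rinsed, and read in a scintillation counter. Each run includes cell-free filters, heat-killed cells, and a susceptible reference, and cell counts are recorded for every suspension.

Keep the cells in buffer and analyze uptake in the usual way. Buffer loading becomes a problem when a coumarin-tagged azole must build up enough to be seen under a microscope. In that setting, susceptible cells can stay dark unless loaded in rich medium. This experiment counts radiolabeled fluconazole, which carries no fluorophore and can be detected at low levels in starved cells. Moving to growth medium would also restore the pumping that the design sets out to suppress.

For each sample, we will subtract the cell-free filter count, correct for counting efficiency, and convert to picomoles using the specific activity. Amounts will be normalized to the number of cells filtered. Heat-killed samples will be processed identically to estimate nonspecific association.

Uptake will be plotted against time, and a slope fitted over the initial linear portion. Strains will be compared using slopes from independent cultures, with confidence intervals for each difference from the reference. Conclusions will concern entry under energy depletion, and any statement about susceptibility will require separate MIC measurements.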